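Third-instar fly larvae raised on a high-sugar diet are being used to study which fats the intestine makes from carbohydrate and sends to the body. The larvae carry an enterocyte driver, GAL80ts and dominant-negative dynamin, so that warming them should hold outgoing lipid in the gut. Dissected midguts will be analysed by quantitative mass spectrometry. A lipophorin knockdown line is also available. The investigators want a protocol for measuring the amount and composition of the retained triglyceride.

Harvest about 6 hours after induction, unless a pilot on these larvae points to a different early time.

The reason follows from what a gut sample records. Its lipid content is the starting store plus accumulated uptake and synthesis, minus accumulated export and consumption. Export appears to require endocytosis of lipid transfer particle, so it fails soon after dynamin is inhibited and the store grows. Droplets increase within 3 hours and fill most of the posterior midgut by 6. By 24 hours they are strongly reduced, so losses must have overtaken gains. Uptake may have failed too, though this is untested. Inducing for a day can therefore erase the difference you want, or possibly reverse it.

Those timings come from qualitative imaging of second instars. The exact peak is unknown, and older, sugar-fed larvae may differ, so proceed as follows.

1. Shift larvae of your stage and diet from 18°C to about 29°C. Stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, including identically shifted driver-only controls.
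2. Select the earliest time at which loading resembles lipophorin knockdown.
3. Raise the experimental larvae nearly to harvest stage at 18°C and move them onto prewarmed food. Stagger transfers so that all pools are induced equally long at dissection.
4. Assay total triglyceride in spare guts to scale the internal standard, because images cannot supply a fold change. Normalise the final measurements to polar lipid.
5. Confirm retention by staining siblings at harvest. If you have antibodies, look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. If droplets are scarce, inspect earlier times before extending induction or declaring failure.
6. Compare species proportions as well as totals with the lipophorin knockdown, since its retention is sustained and has developed over much longer.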